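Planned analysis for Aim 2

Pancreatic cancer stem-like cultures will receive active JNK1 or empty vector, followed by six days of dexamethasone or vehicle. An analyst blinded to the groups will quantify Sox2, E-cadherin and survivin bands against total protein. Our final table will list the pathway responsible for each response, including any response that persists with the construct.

Persistence will not count as JNK independence. In these cells, active JNK1 blocks dexamethasone's effect on stemness markers while survivin still falls, and survivin depends mainly on JNK2. We will therefore add separate JNK1 and JNK2 knockdowns beside a nontargeting siRNA, blotting both kinases and all three outputs. We expect Sox2 and E-cadherin to follow JNK1. When survivin follows JNK2, the table will list it as JNK2-dependent, and our first test of whether the steroid uses that route will be to express active JNK2 during treatment.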